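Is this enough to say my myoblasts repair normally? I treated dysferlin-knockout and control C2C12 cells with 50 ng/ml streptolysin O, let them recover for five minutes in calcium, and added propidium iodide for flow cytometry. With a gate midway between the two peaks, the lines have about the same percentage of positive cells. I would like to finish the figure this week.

Not yet. Partly resealed cells admit little dye, producing a right-shifted dim peak or a shoulder that your gate calls repaired. Move the gate to the 99th percentile of each line's live no-toxin population and keep it there across doses.

Then repeat with one to two minutes of recovery across roughly 50–300 ng/ml, chilling before adding dye. One gentle dose and five minutes can let slow cells catch up. Compare where controls just start failing.

Results differ between labs, so check your histogram overlays and confirm by imaging attached cells.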